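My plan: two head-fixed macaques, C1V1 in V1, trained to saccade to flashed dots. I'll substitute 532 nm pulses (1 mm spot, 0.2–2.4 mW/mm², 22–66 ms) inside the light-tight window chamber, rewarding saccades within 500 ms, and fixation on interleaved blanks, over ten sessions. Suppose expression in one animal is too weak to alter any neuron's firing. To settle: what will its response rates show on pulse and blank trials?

C1V1 is a light-gated cation channel. Green light depolarises the cells expressing it, and if enough V1 neurons change their firing, the monkey may see a spot at their receptive field location and saccade to it. With no change in firing, that route is closed, so the animal could tell pulses from blanks only by sensing the laser some other way.

Heat is one candidate. A 1 mm spot covers about 0.8 mm², so my strongest, longest pulse delivers about 1.9 mW for 66 ms, or 0.12 mJ. Absorbed in roughly half a cubic millimetre to a cubic millimetre of tissue, that gives warming of less than about 0.1 °C, too slight and brief to be a plausible cue. Stray light is the other candidate, but the chamber is light-tight, and green light is absorbed and scattered within millimetres of tissue, while the retinas are centimetres away.

This animal should therefore saccade on pulse trials at the same rate as on blanks, which is its false-alarm rate. It will mostly hold fixation, scoring as misses on pulses and correct rejections on blanks. The rate will not rise with power or duration, and d′ will stay near zero across the ten sessions. If missed rewards encourage guessing, both rates will rise together. Its detection of real flashed dots should remain normal.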